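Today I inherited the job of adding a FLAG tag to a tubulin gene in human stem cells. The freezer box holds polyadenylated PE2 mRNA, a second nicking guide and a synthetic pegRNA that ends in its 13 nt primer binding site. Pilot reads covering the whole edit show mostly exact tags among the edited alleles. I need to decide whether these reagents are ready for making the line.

Is 13 nt enough? I would worry if LINE-1 ORF2p were copying a tailed template, since it seems to prime on poly(A) and spoil the first-strand junction. There I would start near 30 nt. But PE2 uses M-MLV reverse transcriptase, and my pegRNA is untailed. The poly(A) in this box belongs to the message encoding the editor, which is not the editing template.

I will keep the design, count exact tags and indels against all quality-passing reads, check for scaffold incorporation as usual, and sequence the clones.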